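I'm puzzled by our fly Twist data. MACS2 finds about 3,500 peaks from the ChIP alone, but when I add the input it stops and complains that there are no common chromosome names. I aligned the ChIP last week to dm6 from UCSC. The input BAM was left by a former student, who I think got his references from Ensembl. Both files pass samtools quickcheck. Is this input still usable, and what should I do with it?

Yes, it is very probably usable. UCSC calls the chromosomes chr2L, chr2R and so on, while Ensembl uses 2L and 2R, so MACS2 sees nothing in common. Quickcheck only tests basic file integrity.

Run samtools view -H on both files and compare chromosome lengths. In dm6, equivalent to Ensembl BDGP6, 2L is 23,513,712 bases long. If the input shows 23,011,544, it is on the older dm3 assembly, and renaming would leave the coordinates wrong.

I would realign it either way, since that is quick for fly and makes the processing identical. Use the original FASTQs, or recover reads with samtools fastq, running samtools collate first if they are paired. If the lengths match and you prefer a shortcut, add the chr prefixes with samtools reheader on a copy, keeping the header order unchanged, and reindex. Then restrict both files to the main chromosomes, because scaffold and mitochondrial names differ by more than a prefix.

Also check that the student's input came from the same stage and a similar strain and shearing protocol. If it didn't, or you can't tell, use it provisionally and sequence input from your own chromatin.

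Rerun MACS2 with -g dm, with and without the input at the same fixed fragment length (--nomodel --extsize), and remove dm6 blacklist regions. The peak count will change, but known Twist enhancers near snail, tinman and Mef2 should remain strong. If the input raises the count severalfold, it may be underestimating background, so inspect the added peaks. If they are mostly flat and motif-poor, use the no-input list, minus sites that also pile up in the input.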